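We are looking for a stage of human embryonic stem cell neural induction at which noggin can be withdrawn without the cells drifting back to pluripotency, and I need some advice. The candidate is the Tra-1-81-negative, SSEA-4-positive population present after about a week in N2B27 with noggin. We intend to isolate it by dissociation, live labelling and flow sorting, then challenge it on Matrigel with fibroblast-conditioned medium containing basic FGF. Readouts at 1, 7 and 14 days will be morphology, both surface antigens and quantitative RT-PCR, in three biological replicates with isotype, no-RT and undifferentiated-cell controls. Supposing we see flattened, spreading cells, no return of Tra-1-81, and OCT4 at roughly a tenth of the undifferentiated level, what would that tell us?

We can follow the cells through the procedure and ask what else each step does. Dissociation breaks the contacts that human stem cells need for survival, sorting adds shear, and sparse replating encourages flattening. Could handling alone produce our result? It would have to kill or differentiate virtually every cell capable of reverting, in all three replicates. Losses can be heavy, but sorted stem cells do regrow on Matrigel in conditioned medium. Even at a rough recovery of 1%, a hundred thousand competent cells would found about a thousand colonies, which we would see by day 14. Handling could hide rare revertants, but is unlikely to hide general reversion at a sensible plating density. Passing our undifferentiated controls through the same labelling and sort would measure that limit.

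The labels themselves are less troubling. Azide-free antibodies to these antigens are compatible with continued growth, and any bound antibody or enzymatic damage to the surface would be cleared within days. Neither explains Tra-1-81 remaining absent for two weeks.

Then we have the surface and medium. Matrigel and basic FGF support self-renewal, so this is a fair invitation to revert. However, conditioned medium is usually made with serum replacement, which carries BMP-like activity, and we have just removed noggin. Cells that have left pluripotency but are not yet committed could therefore turn towards non-neural fates. That limits what we can say about their identity, while leaving the failure to revert intact.

We would conclude that the population has largely left the stem cell state and does not regain it without noggin, even under conditions favouring self-renewal. OCT4 at a tenth fits residual expression in differentiating cells. This meets our criterion, but it does not establish neural commitment, and the flattened morphology hints at other fates. Before adopting this withdrawal point for neural production, we should check PAX6 and SOX1 against markers such as GATA6 and CDX2, including after withdrawal in N2B27 itself.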